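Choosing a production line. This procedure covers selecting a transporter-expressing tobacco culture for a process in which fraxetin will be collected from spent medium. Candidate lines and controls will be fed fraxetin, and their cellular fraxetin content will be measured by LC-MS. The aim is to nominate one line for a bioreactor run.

Tobacco cells can store most fed fraxetin as glycosides. With NtPDR3 in BY-2 cells, that store shrinks about fivefold while free fraxetin can rise, so ranking on cellular parent could discard an exporter.

1. Sum parent and glycosides, in moles, for cells (C) and medium (M), to capture the whole pool.
2. Check that (C + M)/dose is comparable, because losses can resemble secretion.
3. Rank by C/(C + M), since low retention suggests export, pending independent evidence.
4. Advance the low-retention line with the most free fraxetin in its medium, where you will harvest it.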